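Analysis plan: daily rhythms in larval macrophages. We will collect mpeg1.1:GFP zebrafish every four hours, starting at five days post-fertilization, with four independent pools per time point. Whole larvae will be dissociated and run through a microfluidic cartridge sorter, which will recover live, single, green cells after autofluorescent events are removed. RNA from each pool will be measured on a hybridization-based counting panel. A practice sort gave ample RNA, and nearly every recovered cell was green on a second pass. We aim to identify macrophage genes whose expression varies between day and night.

Several cell types besides macrophages transcribe *mpeg1.1*, even in five-day larvae. Their GFP is real, so neither an autofluorescence gate nor a second pass establishes macrophage purity on any sorter. We will therefore establish identity independently and add these markers to the panel.

| Population | Markers |
|---|---|
| Metaphocytes | *cldnh, epcam, prox1a* |
| Dendritic-like cells | *flt3, spock3, hepacam2* |
| NK-like cells | *eomesa, gata3* |
| Neutrophils | *mpx, lyz* |
| Unidentified cells | *rbp4, sparc, col1a2* |

Each measurement equals (1 − f)M + fC, where M is macrophage expression, C is expression in the other cells, and f is their share of RNA. A daily swing in f could create a rhythm without any gene being regulated.

1. We will cross in a red *mfap4* reporter and, if channels permit, a third color for neutrophils. We will avoid *irg1/acod1*, which depends on activation.
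2. We will digest on ice in cold trypsin, with 1 µM actinomycin D in the digestion and washes to limit handling-induced transcription.
3. Nontransgenic, single-color and fluorescence-minus-one controls will set the boundaries for each reporter.
4. We will collect live, non-autofluorescent singlets that carry both macrophage reporters and lack the neutrophil color.
5. Because this remedy is reasoned but unvalidated in our fish, pilot qPCR will compare double-positive, GFP-only and total GFP-positive cells. The tabulated markers should fall in double positives. Dendritic-like markers matter most, since related myeloid cells may share the second reporter.
6. We will count remaining contaminants by in situ hybridization, examine GFP-only cells for lost macrophage subsets, and then lock the gates for all time points.
7. Before fitting rhythms, we will flag samples in which several markers of one population rise together.

If no second reporter validates, we will use single-cell sequencing and sum macrophage counts per pool, or report the rhythms as those of mpeg1.1-positive cells.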